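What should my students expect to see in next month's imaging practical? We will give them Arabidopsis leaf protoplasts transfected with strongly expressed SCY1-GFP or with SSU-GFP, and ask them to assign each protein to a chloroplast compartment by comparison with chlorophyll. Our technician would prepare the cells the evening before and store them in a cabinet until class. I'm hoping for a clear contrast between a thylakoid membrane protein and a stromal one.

Replace the cabinet with 12 hours under growth chamber lights, keeping the cells in 1 ml of W5. After a dark night, both fusions will look stromal, because overexpressed SCY1-GFP enters chloroplasts but stops short of the thylakoids. After illumination, expect it to overlap chlorophyll almost completely while SSU-GFP stays stromal. The light should coincide with the donor plants' day. Five hours of light on the morning of class is less dependable, so raise the plants on a reversed 12-hour light, 12-hour dark cycle and illuminate the cells overnight.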